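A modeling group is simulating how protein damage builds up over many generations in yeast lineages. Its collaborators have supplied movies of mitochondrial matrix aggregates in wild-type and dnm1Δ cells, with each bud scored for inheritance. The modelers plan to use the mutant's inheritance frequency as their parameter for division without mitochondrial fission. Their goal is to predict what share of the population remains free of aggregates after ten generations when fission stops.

**Why might the forecast be too optimistic?** Mitochondria in dnm1Δ form nets that concentrate aggregates, offsetting or outweighing the lost retention. The model would repeat that bias every generation, even after volume normalization.

**Which measurement should supply the parameter?** Score inheritance in dnm1Δ fzo1Δ, which remains tubular, alongside wild type. Label the parameter as loss of remodeling, because fusion is missing too.

**How can they probe the clustering that remains?** They should add dnm1Δ mgm1Δ, whose matrix is probably discontinuous. Still less clustering would suggest encounters through the matrix, although altered cristae could contribute.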